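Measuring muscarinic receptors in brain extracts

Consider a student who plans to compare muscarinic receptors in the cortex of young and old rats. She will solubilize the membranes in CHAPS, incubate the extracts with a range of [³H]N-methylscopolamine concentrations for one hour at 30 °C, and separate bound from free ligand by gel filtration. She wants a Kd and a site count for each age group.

Follow binding through 21 hours before fixing the incubation for a new preparation. Using radioligand near its Kd, measure total and nonspecific binding at 20 minutes and at 1, 3, 9, 15, and 21 hours, and plot the difference.

The late samples matter because binding to a solubilized muscarinic receptor can peak within the first hour and then take hours to settle much lower. Whether cortical receptors in CHAPS do so is unknown. A short time course can mistake such a peak for equilibrium. Neither single-exponential dissociation nor a Hill coefficient near 1 excludes it, and the familiar five-half-life rule presupposes binding in one simple step.

The shape of the plot decides the protocol. When binding rises and stays level, take the earliest stable time. When it peaks and settles, work on the later plateau, whose steadiness shows that the whole population is not progressively inactivating. A continuing climb calls for more time, while an unending decline suggests inactivation and calls for a cooler repeat.

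If tissue is too scarce for this, the student should keep her usual incubation and report apparent one-hour values. Otherwise, she should compare the age groups at a time when both are stable.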